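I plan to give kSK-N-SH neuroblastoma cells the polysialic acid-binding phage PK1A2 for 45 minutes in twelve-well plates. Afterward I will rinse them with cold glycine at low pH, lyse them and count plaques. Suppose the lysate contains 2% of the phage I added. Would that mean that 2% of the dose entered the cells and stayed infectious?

No, I couldn't read it that way. Cold acid leaves PK1A2 attached to these cells, and it changes their morphology too. A plaque looks the same wherever its phage came from, so my 2% would mix surface and internal particles. Proteases offer no assurance either, since trypsin, subtilisin and proteinase K inactivate free PK1A2 about a thousandfold at best, or not at all.

I need the complete competition protocol, which removes all visible surface phage. I will wash twice with culture medium, then give three five-minute incubations in medium with 1 mg/mL polysialic acid at 37 °C in 5% CO₂, then wash five times with PBS. After brief trypsinization, I will pellet the cells at 400 × g for four minutes and wash twice more with PBS.

Each sample gets split equally, with one half lysed in a buffer that preserves infectivity and the other left intact. The intact half should give only a small fraction of the lysate's plaques. I will report uptake as lysed minus unlysed plaque-forming units, divided by the dose.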